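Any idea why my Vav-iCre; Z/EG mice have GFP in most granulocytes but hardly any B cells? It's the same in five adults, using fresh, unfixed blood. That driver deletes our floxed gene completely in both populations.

My best bet is that the Z/EG reporter is failing in your B cells. It's a randomly inserted, CAG-driven transgene prone to silencing, so a cell can either fail to recombine it or recombine it and stay dark. Complete deletion of your floxed gene shows that Cre is working.

These failures vary with cell type and when Cre acts, so check in your own mice. The quickest test is to sort GFP-negative B cells and run PCR for the recombined and unrecombined reporter, with GFP-positive granulocytes and Cre-negative Z/EG cells as controls.

- If the reporter has recombined, expression is silenced or too weak to see, and you need a different reporter.
- If it is intact, the transgene is probably methylated and inaccessible to Cre. That doesn't mean Cre was absent, as Vav-iCre acts in the stem cells that supply both lineages, and the fix is the same.

Before sorting, overlay your CD19-positive cells on those from a Cre-negative mouse. A small shift of the whole peak would mean they are dimly positive and a gate set on granulocytes is missing them.

I'd switch to a Rosa26 reporter, either R26R-EYFP to keep the same channel or Ai14 for brightness, and confirm that it labels both populations in adults with your driver. Bring Vav-iCre through the mother, since males can give germline recombination. Meanwhile, your existing knockouts remain usable if you identify B cells by surface markers and verify deletion directly.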